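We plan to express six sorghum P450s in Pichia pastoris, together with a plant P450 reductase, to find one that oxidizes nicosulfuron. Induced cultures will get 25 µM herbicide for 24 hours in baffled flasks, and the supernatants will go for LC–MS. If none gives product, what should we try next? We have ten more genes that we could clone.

A missing electron donor is the usual suspect, but you are supplying the reductase. I would look at your reliance on one assay format. A blank can mean that an enzyme can't do the chemistry, or that the assay never gave it the chance.

Your herbicide must enter a living cell. In baker's yeast, cultures can give no detectable nicosulfuron product although their microsomes hydroxylate it, probably because uptake is poor. For Pichia that is only a suspicion, but you could discard the right gene and then miss ten more.

Before cloning, make microsomes. Incubate 250 µg protein with 200 µM nicosulfuron and 1 mM NADPH in 100 µL at 28 °C for 20–120 minutes, with empty-vector and no-NADPH controls. Run maize CYP81A9 on nicosulfuron in both formats to see which works in your host. Microsomes can fail too, as with pinoxaden and clodinafop, so for any substrate not validated in them, follow a blank with 24-hour feeding beside empty-vector cells, even when expression is confirmed.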